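An index favours whatever raises it, intended or not. In searches for excitatory synapses, neuron pairs are ranked by how well one cell's spikes predict the other's state. Predicting silence counts too, so many high scorers have no connection at all.

In choice experiments, selecting the lower-valued option is taken as exploration. Yet after the rewards are swapped, someone stuck on a former favourite selects it repeatedly and is rated a keen explorer. Each index has an unintended way of scoring highly.

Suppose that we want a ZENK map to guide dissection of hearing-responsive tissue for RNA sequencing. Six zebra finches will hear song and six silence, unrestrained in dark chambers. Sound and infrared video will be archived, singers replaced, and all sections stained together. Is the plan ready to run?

ZENK's unintended contributor is movement, and hopping birds correspond to the unconnected pairs and the habitual choosers. Playback can set half or more hopping even in total darkness, which induces ZENK around the song nuclei. As written, the plan risks sending movement tissue for sequencing under an auditory label.

The video must therefore decide which birds count. Pilot the playback to estimate the fraction p remaining awake, silent and still, and test about 6/p, probably twelve or more. Score both groups' movements blind over the session and the preceding hour. Apply a single cutoff, drawn from resting controls before sections are seen, and analyse movers separately. Mark for dissection the regions where still listeners show more ZENK than still controls.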